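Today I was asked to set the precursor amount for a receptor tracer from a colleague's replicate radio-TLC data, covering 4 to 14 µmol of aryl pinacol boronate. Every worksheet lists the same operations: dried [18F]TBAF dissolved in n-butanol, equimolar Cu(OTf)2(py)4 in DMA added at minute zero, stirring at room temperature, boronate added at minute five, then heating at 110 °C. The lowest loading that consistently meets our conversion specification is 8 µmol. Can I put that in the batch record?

I would distrust this curve if the boronate had gone in before the copper or along with it. Skipping the initial stir of copper with fluoride can roughly halve conversion at low loading and inflate the apparent precursor requirement. Here, though, the worksheet times show that those two had five minutes together at room temperature in every run. The curve was measured under the right conditions, so I can read it at face value. I'll specify 8 µmol with equimolar copper and carry the existing addition order and timing into the record.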